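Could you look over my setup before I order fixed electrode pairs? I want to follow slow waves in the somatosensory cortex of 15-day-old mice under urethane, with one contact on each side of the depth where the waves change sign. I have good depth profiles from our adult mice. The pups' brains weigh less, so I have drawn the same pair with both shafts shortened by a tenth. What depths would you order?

Shortened shafts could leave both contacts above the reversal. In urethane-anaesthetised rat hindlimb cortex, adult delta reverses near 400 µm and is most negative in layer V. At days 14–16, it reverses gradually around 750–900 µm (layers IV–V), with greatest negativity in VI. Thickness is already adult-like, but middle-layer synaptic currents are immature, so scaling fails.

Those figures come from few rats, and mice need their own. First record several pups with a cortex-spanning probe and distant reference. Find the 0.5–3 Hz power trough, confirm opposite signs across it, and straddle its median depth generously.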